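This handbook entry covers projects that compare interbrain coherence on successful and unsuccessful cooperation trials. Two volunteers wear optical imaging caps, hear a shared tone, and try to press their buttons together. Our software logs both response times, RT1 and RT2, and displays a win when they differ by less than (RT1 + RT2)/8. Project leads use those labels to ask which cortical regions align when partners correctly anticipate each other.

The usual approach accepts the default labels, but two people reacting at full speed often win without anticipating anything. The coherence contrast inherits those misleading wins. Configure the task as follows.

1. Convert each RT, in seconds from the tone, to A = (exp(RT) − 1)/2.5 if it is under 1.6 s. Otherwise use A = RT. The pieces nearly meet, so volunteers feel no cutoff.
2. Declare a win when |RT1 − RT2| < (A1 + A2)/8. Shrinking only the margin makes racing less rewarding.
3. Tell volunteers, "The task is harder if you respond fast." Withhold the formula and breakpoint, which would hand them a target time.
4. Provide 5 s for planning and a 6 s timeout to permit deliberate presses. Penalize premature and missing ones.
5. Pilot racing against coordinating, because findings differ between labs. Tighten the fast margins smoothly if racing does equally well.
6. Choose the coherence band from the spectrum averaged over all conditions, since longer trials shift the task frequency. Subtract artificial pairs' coherence to reduce shared task effects. The penalty has not been shown to raise coherence.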